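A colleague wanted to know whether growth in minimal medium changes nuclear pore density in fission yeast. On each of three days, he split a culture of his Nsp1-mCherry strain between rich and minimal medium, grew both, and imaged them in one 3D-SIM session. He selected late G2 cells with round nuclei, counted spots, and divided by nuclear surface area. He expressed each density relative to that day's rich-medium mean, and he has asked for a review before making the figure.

Pore comparisons can mislead when the groups carry different tagged nucleoporins, because markers can give different counts even when they are equally bright or share a subcomplex. Here, both samples came from one Nsp1-mCherry culture. A difference between markers cannot contribute, and each day has its own stage-matched control. His comparison is sound, and he can finish it in the usual way.

1. In each nucleus, record the brightest voxel, mask a spheroid around it, and repeat. A mask 320 nm wide and 625 nm deep, with a cutoff at 25% of that nucleus's maximum intensity, is a suitable starting point. Inspect the detections, then lock the settings for both media.

2. Enclose the spots in a convex hull. Drop up to 10% as strays if doing so raises the fraction lying on the hull. Hulls describe lobed nuclei poorly, but they suit these round ones.

3. Divide the count by the hull area, so that a larger nucleus is not mistaken for a more crowded one.

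4. Divide each density by the rich-medium mean from the same day, as he has done, and plot the ratios for all three days.

5. Estimate losses from merged neighbors by processing simulated nuclei with known pore numbers and this microscope's blur and noise. For random placement at 4–7 pores per square micrometer, expect to miss roughly 10–30%, with greater losses at higher density. Divide counts by the fraction recovered and update the ratios. Name the marker beside any absolute value.

6. Compare any density change with total nuclear fluorescence from the unreconstructed images, after subtracting background and dividing by surface area. Fewer spots with steady fluorescence per area may mean clustering, whose losses random simulations understate.

He needs no additional strain or calibration between markers, and he can go ahead with the figure.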